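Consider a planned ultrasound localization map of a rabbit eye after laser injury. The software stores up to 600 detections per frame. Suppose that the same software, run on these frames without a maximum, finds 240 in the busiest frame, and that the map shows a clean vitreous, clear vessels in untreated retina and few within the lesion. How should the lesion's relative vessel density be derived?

A frame offering N detections under a cap C retains min(N, C), and so loses max(0, N − C). Such losses can erase a layer, as with rabbit retina in PALA capped at 200, even when the expected bubble count is lower than the cap.

Here N is the pipeline's own uncapped count and never exceeds 240. With C = 600, every frame loses zero, so the cap cannot have thinned the lesion.

Keep the setting. Divide vessel pixels by total pixels in each region, and report lesion density divided by untreated density.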